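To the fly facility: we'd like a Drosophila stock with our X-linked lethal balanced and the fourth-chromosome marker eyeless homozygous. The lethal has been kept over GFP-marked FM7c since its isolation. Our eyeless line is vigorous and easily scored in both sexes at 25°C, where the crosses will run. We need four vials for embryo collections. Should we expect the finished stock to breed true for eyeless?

Most people would ask whether eyeless homozygotes are healthy and recognisable enough to select, but your existing line answers that.

The other question is whether replacing both copies of a chromosome discards something that the host stock silently relies on. That happens with the Tubby balancer FM7-A, an X;4 translocation that keeps its essential X tip and rDNA on an unmarked fourth. Its males cannot survive with two marked fourths, so a lethal stock that depends on them never becomes fixed.

Your balancer is FM7c, which carries its own X tip, so exchanging the fourths takes nothing essential from its males. We'll cross in eyeless, intercross while retaining the balanced lethal, and choose homozygous parents in the ordinary way. You can expect all four vials to breed true.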